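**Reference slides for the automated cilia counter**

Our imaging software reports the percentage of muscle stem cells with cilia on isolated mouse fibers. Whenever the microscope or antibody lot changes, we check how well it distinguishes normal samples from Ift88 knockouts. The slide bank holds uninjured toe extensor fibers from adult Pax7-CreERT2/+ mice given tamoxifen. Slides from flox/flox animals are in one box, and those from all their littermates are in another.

Muscle stem cells with one Ift88 allele deleted can be less often ciliated, as well as poorer at rebuilding muscle. The littermate box therefore cannot be treated as uniformly normal.

1. Look up every genotype and choose only +/+ slides as the normal standard. Using flox/+ slides can reduce the separation from knockouts and make a sound assay seem insensitive.
2. Select about 20 fibers per mouse from no fewer than four mice per genotype, because ciliation varies among animals.
3. Have the software require a detyrosinated tubulin shaft on each PAX7-positive cell it calls ciliated. A FOP spot is insufficient because it outlasts the cilium.
4. Compare per-mouse percentages with manual counts. A few convincing cilia cannot show that a sample is normal.
5. File flox/+ slides in a third box, and use manual counts to calculate (normal − heterozygote)/(normal − knockout). This measures their share of the full deficit, for which existing evidence is thin.
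6. Check dosage afresh for other genes or cell types, because this sensitivity has not been established for them.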